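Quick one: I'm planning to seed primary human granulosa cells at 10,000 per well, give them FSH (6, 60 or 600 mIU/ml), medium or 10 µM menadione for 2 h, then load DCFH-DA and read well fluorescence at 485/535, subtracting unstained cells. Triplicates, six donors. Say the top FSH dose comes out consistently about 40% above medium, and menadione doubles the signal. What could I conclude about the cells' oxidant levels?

My first question is whether the FSH wells could simply contain more cells, since the reading is per well. That would require roughly 40% more cells after two hours. Primary human granulosa cells divide slowly, if at all, so proliferation cannot plausibly explain it.

I also wonder whether the background really cancels. Unstained cells correct for autofluorescence but miss probe that oxidises spontaneously. That contribution should be similar across wells, so it would tend to shrink the percentage increase. Unequal loading or retention could matter, but FSH would have to shift it by tens of percent, and I see no particular reason to expect that after this short exposure. Adding the probe after treatment also limits the opportunity for differences in leakage, while menadione shows that the assay responds to an oxidant challenge.

I would conclude that two hours of 600 mIU/ml FSH raises oxidant activity in these cells, measured as about 40% more DCF fluorescence than medium, against a doubling with menadione. I wouldn't translate that into exactly 40% more hydrogen peroxide, because the probe reports general oxidation and depends on cellular catalysts. The conclusion applies to this supraphysiological dose, with the lower doses judged on their own results.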